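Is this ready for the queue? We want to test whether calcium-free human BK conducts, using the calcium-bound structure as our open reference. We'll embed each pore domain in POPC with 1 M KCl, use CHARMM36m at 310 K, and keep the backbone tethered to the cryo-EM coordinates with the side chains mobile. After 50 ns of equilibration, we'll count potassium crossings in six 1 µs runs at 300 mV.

One setting does more than it seems to. You are fixing part of the system while asking about a property that this part controls. If reaching a state takes a small rearrangement, a calculation that prevents the rearrangement will miss that state however long it runs.

In BK, the state in question is a partly dried cavity. The inner helices edge together and rotate hydrophobic residues inward, and water withdraws. Mobile side chains can't accomplish this on a tethered backbone. Your calcium-free pore could stay flooded and carry about as much current as the reference, so you might call it open even if, left alone, it would barely conduct.

The tethers therefore have to come off before production. Keep them for your first 50 ns, then give both systems at least 200 ns with no protein position restraints and no field. Continue until cavity water, opposing Cα distances, side-chain orientations and hinge hydrogen bonds are steady. Any narrowing should be slight, repeatable and confined to the calcium-free pore, with its four subunits still assembled. Then submit your six runs per structure unrestrained, and look for both water content and current far below the reference.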